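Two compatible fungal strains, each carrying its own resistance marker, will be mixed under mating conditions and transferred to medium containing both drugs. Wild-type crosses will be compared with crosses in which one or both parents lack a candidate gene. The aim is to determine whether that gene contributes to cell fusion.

Colonies appear only when cells fuse and the products grow, which dikaryon formation does not guarantee. In Cryptococcus deneoformans, where karyogamy is often early, even one kar5 parent reduces colonies roughly three- to fourfold without impairing cell fusion. Other fungi may differ.

We will therefore also score about 100 joined pairs per cross for transfer of one parent's fluorescent label. Both fused fraction and colony frequency will be divided by their wild-type values. Reduced transfer will indicate defective fusion. Reduced colonies alone will suggest failed outgrowth, which we will check by tracking products.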